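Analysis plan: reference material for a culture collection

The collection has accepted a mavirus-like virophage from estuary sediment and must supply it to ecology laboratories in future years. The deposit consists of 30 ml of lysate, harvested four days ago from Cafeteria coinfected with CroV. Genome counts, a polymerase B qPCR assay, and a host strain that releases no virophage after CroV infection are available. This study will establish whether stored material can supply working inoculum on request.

We will bank cells carrying the integrated virophage, because frozen free particles reportedly lose infectivity, which genome counts would not reveal. That report lacks supporting measurements, so we will also test amplification from frozen and refrigerated aliquots.

Within two weeks of harvest, lysate will be filtered twice at 0.22 µm and added to the host at several doses, without CroV. After a week of transfers every second day, washed cells will be assayed for polymerase B. Copies per host genome will be calculated as 2^(−ΔΔCt), using a host reference gene and a one-copy calibrator, or from standard curves.

Cultures with 0.1–0.3 copies, whose carriers should mostly hold one copy, will be diluted to 0.3 cells per well across several plates. Positive clones and unmodified host will be cryopreserved.

Acceptance requires recovery from a frozen vial, since this isolate may not reactivate. We will induce replicates with CroV at a multiplicity of infection (MOI) of 0.01–0.1, alongside unmodified controls. Filtered harvests will be amplified once in unmodified host, with virophage MOI at most 0.01 and CroV MOI 0.1, and then sequenced.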